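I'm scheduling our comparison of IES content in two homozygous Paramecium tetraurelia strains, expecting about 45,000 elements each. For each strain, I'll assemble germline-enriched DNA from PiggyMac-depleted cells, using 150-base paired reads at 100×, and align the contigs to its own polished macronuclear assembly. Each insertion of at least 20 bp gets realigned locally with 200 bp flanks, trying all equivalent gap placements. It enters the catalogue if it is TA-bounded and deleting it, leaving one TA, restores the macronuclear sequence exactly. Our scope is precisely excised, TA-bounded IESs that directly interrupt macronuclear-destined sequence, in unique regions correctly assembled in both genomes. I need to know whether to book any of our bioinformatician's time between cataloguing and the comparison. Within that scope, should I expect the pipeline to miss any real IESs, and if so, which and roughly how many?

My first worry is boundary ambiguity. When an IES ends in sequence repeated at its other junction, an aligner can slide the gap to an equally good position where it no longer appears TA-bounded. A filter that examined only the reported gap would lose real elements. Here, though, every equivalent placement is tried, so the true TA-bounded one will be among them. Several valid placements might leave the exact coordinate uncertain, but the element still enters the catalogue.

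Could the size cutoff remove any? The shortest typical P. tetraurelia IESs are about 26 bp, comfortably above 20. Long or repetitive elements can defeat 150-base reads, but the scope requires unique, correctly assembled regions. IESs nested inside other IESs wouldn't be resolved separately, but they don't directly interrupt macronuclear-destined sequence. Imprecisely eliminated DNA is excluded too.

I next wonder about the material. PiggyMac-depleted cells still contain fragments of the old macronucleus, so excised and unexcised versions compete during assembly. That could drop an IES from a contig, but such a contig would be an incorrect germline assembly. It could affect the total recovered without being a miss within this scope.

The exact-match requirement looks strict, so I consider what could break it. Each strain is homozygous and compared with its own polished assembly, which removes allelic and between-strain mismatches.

If the sequences are right, what could still end up among the rejects? The cell removes elements, but my test examines alignment gaps, and I have been assuming that these correspond one to one. An aligner pays a penalty to open a second gap. When only a base or two is retained between two IESs, it can prefer one long gap with a small mismatch at the edge. My filter then tries one excision where the cell made two, generally fails to restore the junction, and discards both. Each is precisely excised and directly interrupts retained sequence, so the scope doesn't excuse the loss.

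I can reason my way to that failure, but its abundance is an empirical matter. Such pairs have been detected experimentally in this species, as a small minority without a firm count. I'd allow for up to a few percent of the 45,000, meaning a thousand or so, while recognising that it could be many fewer.

I'd book a few days between cataloguing and comparison to retest every rejected insertion as two TA-bounded elements around a short retained spacer, requiring exact restoration and reads across the junctions. That supplies the real count, and stops a pair in one strain from looking absent when the other carries only one member.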